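A hasty reader of two DNA-binding maps, both blank at one gene, would conclude that the protein does not bind there. Yet maps made by crosslinking and antibody capture tend to miss the same occupied sites near transcription starts, possibly because other machinery obstructs them.

Protein blots offer the positive counterpart. Antibodies from different suppliers can all highlight the same wrong band, probably because they recognise overlapping regions and share a cross-reaction. In either field, agreement means little when one fault can produce every result.

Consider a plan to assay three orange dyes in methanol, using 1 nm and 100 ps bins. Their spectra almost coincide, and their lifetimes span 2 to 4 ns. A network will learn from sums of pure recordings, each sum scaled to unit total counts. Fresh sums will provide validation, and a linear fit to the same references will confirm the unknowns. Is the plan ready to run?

Both safeguards assume that a real mixture equals the sum of its references, and checks resting on one assumption fail together. The fresh sums resemble the second binding map, while the linear fit resembles the second supplier's antibody. A single scale factor preserves small spectral differences, on which the network probably relies. Real mixtures depart slightly from the sums, and both methods can read that departure as composition. One dye may be inflated and another reported as nearly absent.

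The plan needs changing, and here the input needs repair as well as an independent test. Sum the concentration-corrected references first. Exclude dim channels with a fixed mask, placed where fitted lifetimes begin scattering between replicates, since rescaling would amplify their noise. Then divide every remaining decay by its own peak, in synthetic and real data alike. This default rests on few mixtures, so compare both scalings on real solutions of known composition, watching for vanishing components.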